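Genes missing from ancient samples of a gum bacterium are easily taken for recent acquisitions. In Tannerella, however, many old samples contain a sister species that lacks those genes and is mistaken for its relative. The apparent history records which organisms were sampled. In general, dates can be compared only if they represent the same population.

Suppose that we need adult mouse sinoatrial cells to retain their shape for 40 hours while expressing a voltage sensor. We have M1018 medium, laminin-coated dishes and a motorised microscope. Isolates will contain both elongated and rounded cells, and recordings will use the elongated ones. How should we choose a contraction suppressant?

Only a subset will reach the experiment, and if that subset becomes less typical, its history will misrepresent the whole. Resilient and fragile cells stand in for the two bacterial species. Fresh recordings draw on both, but later ones favour the resilient, so even a poor suppressant could pass.

Which drug works must be learned by testing. In 10 mM butanedione monoxime, cells can shorten and round up as they do without supplement, although a few look untouched. About 6.5 µM blebbistatin maintains length with slight spindle loss. Start with 20 µM (S)-nitro-blebbistatin, which maintains both length and spindle fraction. The cause is unknown and other laboratories' results are mixed, so compare all four conditions within three isolations. Image random fields at 0 and 40 hours, reporting midline length and 100 × elongated cells / all cells.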